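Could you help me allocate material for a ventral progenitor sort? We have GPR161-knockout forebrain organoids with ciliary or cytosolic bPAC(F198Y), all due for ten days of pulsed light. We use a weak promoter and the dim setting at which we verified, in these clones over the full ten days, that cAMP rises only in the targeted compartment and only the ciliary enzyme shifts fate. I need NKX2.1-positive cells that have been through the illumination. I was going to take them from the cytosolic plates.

Take them from the cytosolic plates as you intended. I would advise against that if the enzyme were strongly expressed and chronically lit at an untested dose, because sustained cAMP elevation from the cytosol can suppress ventral fate in this mutant. What settles it here is that you have demonstrated compartment specificity in the same clones, at the same dose and for the same duration, including the effect on fate. The cytosolic organoids should therefore keep their ventral progenitors.

Here is the plan.

1. Use your established intensity and pulse schedule for the ten days, and do feeds under 660 nm light.

2. Shortly before sorting, stain a few sibling organoids for NKX2.1 as your routine batch check.

3. Estimate the yield per organoid by multiplying its viable cell count by the NKX2.1-positive fraction and your usual sort recovery. Divide the number of cells you need by that yield, and round up.

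4. Dissociate that many cytosolic organoids, plus a few spares, and sort. Keep the ciliary plates for your dorsalised comparison.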